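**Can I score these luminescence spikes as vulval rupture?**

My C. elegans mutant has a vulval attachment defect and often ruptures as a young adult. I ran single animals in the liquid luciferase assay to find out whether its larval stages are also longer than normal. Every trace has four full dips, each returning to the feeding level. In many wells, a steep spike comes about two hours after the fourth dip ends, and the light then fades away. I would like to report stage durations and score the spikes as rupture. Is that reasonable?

**Best answer**

Yes, that is the natural reading of these traces.

A spike becomes misleading when it appears where a molting dip should have been. It can then reflect a failure to shed the pharyngeal cuticle, and you would need to inspect the heads of worms from the wells before calling it rupture. Your animals finish all four dips and resume feeding before anything unusual happens. No dip has been replaced, and the spike falls in young adulthood, when you already know this strain ruptures. You can use ordinary scoring.

1. Mark the start and end of every dip, applying the same threshold to mutant and control wells. Label the dips as molts one through four in the order they occur.

2. Calculate each molt's duration as its end time minus its start time. Each larval stage runs from the end of the previous molt to the end of its own molt. The first stage starts at hatching, or at feeding if you began with arrested larvae.

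3. Compare these durations with wild type from the same runs, taking one value per animal for each stage and accounting for differences between runs. Keep the animals that later spiked, since their larval records are complete and dropping them would select for the mildest cases.

4. Score spike onset as rupture, and express its time relative to the end of that animal's fourth molt. This prevents slow larval growth from looking like delayed rupture.

5. Report the fraction that ruptured within the recording window, together with the medium, food and temperature. Say in the methods that rupture was scored from luminescence.

For the ruptured animals, write "four molts completed before rupture." Strictly, a count cut short by bursting is a minimum, but that has no effect on the four stage durations you set out to measure.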